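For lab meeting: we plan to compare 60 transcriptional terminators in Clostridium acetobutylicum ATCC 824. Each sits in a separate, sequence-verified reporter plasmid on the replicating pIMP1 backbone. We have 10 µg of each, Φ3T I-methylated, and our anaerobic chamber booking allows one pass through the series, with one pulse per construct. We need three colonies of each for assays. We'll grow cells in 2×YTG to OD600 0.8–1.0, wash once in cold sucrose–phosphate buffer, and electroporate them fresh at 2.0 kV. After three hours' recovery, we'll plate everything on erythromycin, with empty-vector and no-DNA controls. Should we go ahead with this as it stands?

With one pulse per construct, what we need to know is how likely any pulse is to give fewer than three colonies. The biggest barrier in ATCC 824 is the Cac824I restriction enzyme, which cuts unprotected plasmid DNA at GCNGC sites. Our plasmids are already methylated by Φ3T I, which protects those sites, so we have dealt with that. Because pIMP1 replicates in this host, we also aren't depending on a rare integration event.

Next we can look at the margin. Three colonies from 10 µg is just 0.3 transformants per microgram, and we are plating everything. From memory, methylated plasmids of this kind give roughly a thousand or more transformants per microgram with this type of protocol. Even at a hundredth of that, we would get about a hundred colonies per construct. Actively growing cells, a cold sucrose–phosphate wash and a 2.0 kV pulse on fresh cells are the conventional conditions for this strain, so we have no reason to expect an unusually poor yield.

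Sixty pulses will take a while, perhaps an hour or two, and the last aliquots may lose some competence while they wait. They will be cold and anaerobic, however, and the loss would have to be several orders of magnitude to matter. Could particular inserts fail? Short terminators in a reporter cassette are unlikely to be toxic, and while readthrough could alter plasmid copy number somewhat, it is unlikely to abolish establishment. Three hours of recovery should allow erythromycin resistance to be expressed, and the no-DNA plate will reveal any background growth, while the empty vector separates a general failure from an insert effect.

The risk of missing constructs for lack of colonies looks low, and that holds even if the remembered efficiency is considerably too generous. We should go ahead as planned.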